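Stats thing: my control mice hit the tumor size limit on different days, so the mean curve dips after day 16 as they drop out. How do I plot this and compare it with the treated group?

Plot each mouse's own growth curve, and compare the groups with a mixed model on log tumor volume. The dip appears because the largest tumors leave the average, so only show a group mean up to the first removal, around day 16 for your controls. Use one panel per group with identical axes, and mark each mouse's last measurement. A log y axis makes growth rates easier to compare. Avoid carrying last values forward, since that creates a false plateau.

For the model, use every measurement from the start of treatment, with day, group and their interaction as fixed effects, and a random intercept and slope for each mouse. In R, with lmerTest loaded, that is lmer(log(volume) ~ day * group + (day | mouse), data = d). The interaction tests whether growth rates differ, and you can report doubling times as ln(2) divided by each group's slope. This handles your dropout reasonably because removal depends on sizes you recorded, so keep the measurement that triggered it. If the log curves clearly bend or tumors regress, use a spline for day. Zeros need a small offset, or you can start once tumors are measurable.

Alongside that, show a Kaplan-Meier plot of time to the size limit, with median times and a log-rank test. Reaching the limit counts as an event, and mice still below it at the study's end are censored. If any were removed for ulceration or illness, count those as events too and call it time to humane endpoint, since censoring them can bias the result.

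If you want something simpler, fit a slope to each mouse's log volumes and compare the slopes with Welch's t test. Comparing log volumes on the last day all mice were present is also reasonable, though it discards later data. Pick one primary analysis, sticking with any you planned in advance, and avoid separate tests at every time point.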